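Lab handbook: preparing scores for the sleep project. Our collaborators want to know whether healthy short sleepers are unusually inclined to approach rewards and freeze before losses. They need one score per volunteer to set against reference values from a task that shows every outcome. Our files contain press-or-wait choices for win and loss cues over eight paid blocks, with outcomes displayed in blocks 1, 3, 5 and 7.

1. Split the files by block type. Expect measured Pavlovian bias to be higher with outcomes concealed, possibly by around 40%. Pooling could then make ordinary volunteers look a fifth more biased.
2. Within each type, compute (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from the accuracies. Use the feedback score for the reference comparison, because it is the closer match.
3. Tabulate all four conditions. Concealment mainly reduces pressing for loss cues, which can widen the bias while total accuracy improves. Good totals therefore cannot justify pooling.
4. Fit a mixed model of accuracy crossing action, valence, block type and centered block number, with a participant slope for action × valence × block type if estimable. The expected increase rests on little evidence and concealed blocks come later, so we need our own time-adjusted estimate.
5. Send the concealed-block score under a separate, purely descriptive label. An elevated value could reflect feeling less in control or being warier of pressing, and the score cannot tell these apart.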